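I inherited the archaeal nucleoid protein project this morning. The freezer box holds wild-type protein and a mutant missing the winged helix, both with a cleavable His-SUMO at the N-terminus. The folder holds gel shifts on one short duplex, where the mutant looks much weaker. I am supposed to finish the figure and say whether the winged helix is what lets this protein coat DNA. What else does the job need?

First I will cut His-SUMO off both proteins, repurify them and repeat the comparison. Sharing a tag doesn't make them comparable, because it could block a surface that only becomes important once the winged helix is gone. If it won't cleave, I'll move it to the other end of both.

I also need 20, 40 and 60 bp probes, since length alone could change which protein binds better. For each, I'll compare KD(mutant)/KD(wild type) before and after cleavage, trusting the cleaved pair if they conflict. I'll write "required" only if the mutant fails to bind throughout.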